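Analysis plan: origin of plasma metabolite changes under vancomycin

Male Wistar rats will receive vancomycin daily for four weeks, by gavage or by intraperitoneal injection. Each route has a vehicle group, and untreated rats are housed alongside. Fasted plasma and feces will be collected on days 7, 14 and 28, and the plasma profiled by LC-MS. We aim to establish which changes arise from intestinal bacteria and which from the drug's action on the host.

The injected arm will not be presumed to spare the gut. Despite mainly renal clearance, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as gavage does.

We will contrast each arm with its vehicle, cluster the resulting t-values, and measure fecal drug and community composition in both. If injection clusters with gavage and several secondary bile acids fall repeatedly, we will not subtract it, since that could understate bacterial effects.

Hippuric acid should fall by either route. Rising taurine-conjugated primary bile acids will indicate gut exposure more selectively, although unchanged levels cannot exclude it.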